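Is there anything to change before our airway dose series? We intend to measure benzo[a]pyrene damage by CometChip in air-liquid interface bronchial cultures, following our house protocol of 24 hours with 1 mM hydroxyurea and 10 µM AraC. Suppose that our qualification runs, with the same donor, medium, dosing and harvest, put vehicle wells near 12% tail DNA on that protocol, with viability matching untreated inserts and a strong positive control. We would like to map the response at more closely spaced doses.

Keep your protocol. The concern with those inhibitor concentrations comes when they are carried from monolayers into air-liquid interface bronchial cultures, where they raise damage in vehicle wells. The normal remedy is to drop to 0.25 mM hydroxyurea and 2.5 µM AraC. Your qualification runs, however, would already show everything that change is meant to deliver: low background, no extra cytotoxicity and a clear response, all under the conditions you will use. Run the series at 1 mM and 10 µM, with matched vehicle wells as usual.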